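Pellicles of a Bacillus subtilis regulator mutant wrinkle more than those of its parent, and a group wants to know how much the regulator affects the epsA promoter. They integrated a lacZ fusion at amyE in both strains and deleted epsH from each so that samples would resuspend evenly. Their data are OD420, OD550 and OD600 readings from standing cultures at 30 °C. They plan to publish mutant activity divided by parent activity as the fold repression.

Begin with what determines each culture's activity. On a log scale, let b be the intact parent's activity, r the effect of losing the regulator, m the effect of losing epsH, and i any additional effect of losing both.

| Background | Regulator present | Regulator deleted | Difference |
|---|---|---|---|
| Intact | b | b + r | r |
| epsH deleted | b + m | b + m + r + i | r + i |

The group wants exp(r) but has measured exp(r + i). The shared deletion removes m from the comparison and leaves i. If r is almost zero, an interaction alone can supply a roughly twofold ratio. More replicates or rebuilt strains would estimate the same sum again. Only the first row isolates r, which leads to this procedure.

1. Build the parent and regulator mutant with the same single-copy reporter and all matrix genes intact.
2. Grow independent cultures of all four strains together, in the medium, temperature and standing conditions that give wrinkling. Every term can change with conditions.
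3. Harvest pellicle and liquid together, disperse thoroughly, and read OD600 from the assayed suspension. If clumps remain, compare with total protein, because missed biomass raises apparent activity.
4. Compute Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).
5. Report exp(r) from the intact pair, with its confidence interval and the absolute difference. A value near one means no substantial transcriptional effect, so examine other outputs to explain the wrinkles.
6. Estimate i as the interaction in a two-way ANOVA on log activity. A narrow interval around zero validates the epsH strains for this promoter and condition. Otherwise, verify the strains and normalisation and keep the intact value.

The algebra does not predict the size of i. Experimental support is confined to one regulator and promoter in another species, with no known mechanism, so step 6 is the test for Bacillus.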